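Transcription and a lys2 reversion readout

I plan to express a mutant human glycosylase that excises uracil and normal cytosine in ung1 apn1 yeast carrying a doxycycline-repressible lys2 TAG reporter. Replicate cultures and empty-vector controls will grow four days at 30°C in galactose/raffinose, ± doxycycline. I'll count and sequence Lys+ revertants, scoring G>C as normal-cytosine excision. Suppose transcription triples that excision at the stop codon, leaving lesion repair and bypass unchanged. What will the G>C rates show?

I'll trace the mutation first. The only cytosine in the TAG codon lies on the transcribed strand, opposite the G. Excising it leaves an abasic site, which persists longer without Apn1. When Rev1 inserts C opposite that site, TAG becomes TAC, a tyrosine codon, so G>C is the appropriate signature. Uracil incorporated in place of thymine affects the two A:T pairs instead, and sequencing separates those events.

My main worry is that this cytosine could deaminate, and excision of the resulting uracil would give the same G>C change. The empty vector wouldn't reveal this, because unexcised uracil gives TAA, which is still a stop. But how large is the contribution? Deamination in duplex DNA runs at very roughly a few per billion cytosines per generation, or about 0.01 events per yeast genome. An enzyme removing just one normal cytosine per genome per generation would outpace that about a hundredfold, and an overexpressed, active cytosine glycosylase should remove many more. Transcription does promote deamination, but mainly on the exposed nontranscribed strand, whereas this cytosine is on the template. I therefore expect a minor contribution, which a uracil-only wild-type glycosylase control could confirm.

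With repair and bypass unchanged, mutation should track excision. I expect the G>C rate in enzyme-expressing cells to be about three times higher without doxycycline than with it, and both rates to lie well above the empty-vector values. Any appreciable constant background would pull the ratio slightly below three. I would calculate rates from the sequenced G>C class and select all cultures on doxycycline-free plates, so that revertants can express LYS2.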